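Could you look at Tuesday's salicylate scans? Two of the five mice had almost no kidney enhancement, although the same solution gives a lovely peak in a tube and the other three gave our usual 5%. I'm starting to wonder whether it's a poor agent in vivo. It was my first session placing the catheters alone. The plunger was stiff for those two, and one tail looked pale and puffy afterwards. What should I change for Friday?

Those two doses almost certainly missed the vein. I haven't seen the scans, but a stiff plunger and a pale, puffy tail are classic for extravasation, and the other three show that the agent works.

For Friday:

- Warm the tail for a few minutes and start distally in a lateral vein.
- Look for flashback, then flush with 20 to 30 µL of saline. If there is resistance or swelling, stop and try higher up or in the other vein.
- Prime with heparinized saline, tape securely and flush again after positioning, when catheters often slip.
- Ask a colleague to watch your first placement or two.

Record both scans as failed injections, and have animal care staff check those tails today, since leaked solution can damage skin.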